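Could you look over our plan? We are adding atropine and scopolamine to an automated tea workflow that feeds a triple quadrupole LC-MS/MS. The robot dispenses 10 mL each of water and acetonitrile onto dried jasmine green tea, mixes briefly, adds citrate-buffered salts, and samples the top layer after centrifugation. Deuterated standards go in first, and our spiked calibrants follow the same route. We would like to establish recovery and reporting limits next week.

A quick validation could show recovery near 100% while hiding a large loss of sensitivity, because your standards and calibrants share the samples' losses. At citrate pH both alkaloids are protonated, and they probably remain largely in the water beneath the robot's needle. A triple quadrupole cannot detect what never reaches the vial.

First, program a version with the water dispenser off. Use 20 mL of acetonitrile for 2.5 g of tea, vortex for one minute, and shake for 30 minutes before adding about 1.6 g of salts.

Second, run it beside a hydrated version that also uses 20 mL of acetonitrile, since support for dry extraction is still modest. For each, divide the raw area of a blank spiked before extraction by that of one spiked afterward to obtain absolute recovery. Compare the latter with a solvent standard to assess suppression. Leave the water off unless these results favor it.

Finally, check naturally contaminated tea against an acidified aqueous methanol extraction, then establish reporting limits with your chosen program.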